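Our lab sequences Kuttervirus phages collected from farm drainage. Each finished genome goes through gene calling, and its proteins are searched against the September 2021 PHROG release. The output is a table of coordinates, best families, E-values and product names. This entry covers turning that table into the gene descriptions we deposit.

1. List normally single roles that appear twice. E-values support family membership, so even excellent hits can carry wrong names.
2. Search all profiles against pdb70, named ones included, to get separate evidence of function.
3. Read each duplicate's neighbors, which suggest its pathway.
4. Rename when structure and context agree on an alternative, recording the old label, release and evidence.

Expect this with phrog_800, labelled "terminase small subunit". In Kuttervirus it lies among nucleotide metabolism genes, far from the terminase pair, and matches deoxynucleoside kinase structures. Deposit it as "putative deoxynucleoside kinase", since its activity is inferred.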